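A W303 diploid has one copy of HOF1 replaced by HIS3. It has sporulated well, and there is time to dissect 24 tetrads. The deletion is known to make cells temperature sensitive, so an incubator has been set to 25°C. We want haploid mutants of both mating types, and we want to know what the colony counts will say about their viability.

Meiosis puts two mutant and two wild-type spores in each tetrad, so 24 tetrads supply 48 of each. Let m and w be their respective chances of forming a colony. The expected counts are 48m and 48w, which gives

R = mutant colonies / wild-type colonies ≈ m/w.

A spore is counted only after growing on a particular plate, so m depends on medium as well as temperature. For W303 hof1Δ at 25°C, m is essentially zero on rich YPD, whereas most spores grow on synthetic glucose medium. Dissecting more tetrads on YPD therefore will not help, and R = 0 cannot prove that HOF1 is essential.

To raise m, dissect directly onto synthetic complete glucose plates and allow roughly four to seven days at 25°C. To measure w, include every supplement, histidine too, and score HIS3 afterwards on dropout replicas. R should approach one, although the mutant colonies will be smaller.

Rich medium also harms established mutants, so patch, cross and grow freezer stocks on synthetic medium. For other genes or backgrounds, compare R on both media before choosing.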